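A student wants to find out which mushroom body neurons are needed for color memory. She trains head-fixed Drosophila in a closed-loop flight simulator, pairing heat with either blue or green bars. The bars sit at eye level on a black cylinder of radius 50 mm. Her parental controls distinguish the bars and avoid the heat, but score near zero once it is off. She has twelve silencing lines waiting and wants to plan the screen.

**1. Which detail threatens the screen?**

The bars are at eye level on black. There or lower, color memory can be near zero even in normal flies, leaving nothing for silencing to reduce. Discrimination and heat avoidance can both persist without memory, so neither validates the layout.

**2. What should she change?**

She should center the bars 20° above the eye's equator. Height above the eye is R × tan(elevation), so bars 20° high extend from 8.8 to 28.9 mm. She should also level each head under a scaled eyepiece, with the clamp oriented as in the rig. Frontal retinal elevation is roughly bar elevation minus upward head pitch, so a raised head can cancel the correction.

**3. When can screening begin?**

It can begin once controls show memory. The recommended angle rests on one strain and apparatus, so she should pilot −20° to +30° in 10° steps with separate control flies. She should choose by the heat-off index, (safe time − punished time)/total time, and confirm that position in fresh flies.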